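Read hastily, a normal T cell response to added peptide shows that chloroquine has spared a cell's antigen-display molecules. In fact their number can fall unnoticed, probably because abundant peptide drives the response to its maximum anyway. Any outcome that needs only part of a system's capacity can conceal the loss of the rest.

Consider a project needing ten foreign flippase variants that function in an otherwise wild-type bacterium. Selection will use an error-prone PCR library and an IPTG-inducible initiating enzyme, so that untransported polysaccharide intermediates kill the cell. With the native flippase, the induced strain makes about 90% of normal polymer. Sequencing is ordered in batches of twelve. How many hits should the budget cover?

One batch seems sufficient only if survival certifies adequate transport. Like the T cell response, however, it may persist with much of the activity missing. The 90% figure may be similarly insensitive, if later steps limit output and mask reduced precursor supply. Although neither explanation is established, hits from inducible selections often fail at native expression. A 10% output gap with an efficient flippase cannot be read as a 10% heavier task for a weak one, and twelve hits could leave the project well short.

Budget for several batches, allowing that most hits may fail. There is no general conversion factor, so test each retransformed, polymer-making variant at the native flippase locus, with initiation under native control. Build these strains while expressing an inducible native flippase, then plate dilutions with and without inducer. Count a variant toward the ten only when it grows and makes polymer after that copy is deleted.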